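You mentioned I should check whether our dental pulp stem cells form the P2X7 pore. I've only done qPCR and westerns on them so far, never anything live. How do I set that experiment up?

Use a YO-PRO-1 uptake assay on a fluorescence microscope. The dye enters through the pore and turns nuclei green, so you can spot even a small responding subset. Don't substitute ethidium bromide alone, since it is smaller and may enter cells that don't form the full large pore.

Seed about 5,000 to 10,000 cells per well in a black, clear-bottom 96-well plate, aiming for 70% confluence. Prepare a buffer of 140 mM NaCl, 5 mM KCl, 10 mM glucose, 10 mM HEPES and 0.2 mM calcium chloride at pH 7.4. Leave out magnesium, which inhibits P2X7.

Wash gently, add buffer with 2 µM YO-PRO-1 and 1 µg/mL Hoechst 33342, and equilibrate for 15 minutes at 37°C. Take baseline images, add agonist, then image every two minutes for 30 minutes at fixed exposure.

Run triplicates of buffer alone, 300 µM BzATP, and BzATP after 20 minutes with the antagonist A-740003 at 10 µM. ATP at 3 to 5 mM is a cheaper agonist, provided you neutralize the stock. Finish with 0.1% Triton to confirm staining.

Score the percentage of nuclei turning green, excluding those positive at baseline. Uptake that the antagonist blocks indicates the P2X7 pore. Include J774 cells as a positive control if you can, because cells can express P2X7 without forming pores, and repeat on three days before trusting a negative.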